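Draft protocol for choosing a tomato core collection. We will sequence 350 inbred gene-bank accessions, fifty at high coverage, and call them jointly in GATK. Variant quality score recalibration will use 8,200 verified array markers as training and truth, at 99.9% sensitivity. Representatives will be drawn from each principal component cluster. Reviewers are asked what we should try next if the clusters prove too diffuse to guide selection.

Comments. The draft treats confirmation on one platform as a guarantee of good data on another. Where standards are authentic but poorly recorded, a model fitted to them probably absorbs their flaws. Insisting that it recover almost all of them also hands control of the cutoff to the poorest.

The standards here are the array markers, as recorded in your sequencing annotations. Those with weak mapping or lopsided strand support would open the way for many likely false SNPs. Diffuse clusters might then be read as admixture, and a distinct group left out of the collection. Support for this explanation is indirect, and admixture may be real, so clean the markers against your own calls and test the result:

1. Extract the marker records from the raw joint calls. Remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3, confirming that these limits suit your distributions.
2. Recalibrate the raw callset at 99.9%, with only the survivors as training and truth and a prior of 13.
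3. Build a benchmark from the fifty deep samples, using hard-filtered SNPs with complete calls, a minor allele count of two or more and heterozygosity no higher than 20%.
4. Compare the original run, the new run and plain hard filtering, omitting SNPs shared by all three. Choose accessions using the method that best recovers the benchmark's clusters.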